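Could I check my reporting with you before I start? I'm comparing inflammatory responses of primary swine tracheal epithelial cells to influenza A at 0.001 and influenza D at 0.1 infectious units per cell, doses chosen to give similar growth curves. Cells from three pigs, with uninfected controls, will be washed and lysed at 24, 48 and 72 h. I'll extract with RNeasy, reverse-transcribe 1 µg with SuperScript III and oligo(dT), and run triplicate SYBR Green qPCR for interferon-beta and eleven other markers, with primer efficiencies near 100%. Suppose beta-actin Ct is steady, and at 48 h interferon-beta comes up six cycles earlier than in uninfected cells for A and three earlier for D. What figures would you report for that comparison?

With steady beta-actin and efficiencies near 100%, each cycle represents a doubling. The question is whether anything besides induction differs between the samples.

Influenza A can restrict host protein production, so transcript ratios need not match secreted interferon. That would matter for a claim about cytokine release, but it does not alter a result labelled as mRNA. The hundredfold dose difference is deliberate, and makes this a comparison at similar viral growth.

Interferon-beta lacks introns, so residual genomic DNA could inflate the low uninfected baseline and understate both inductions. A no-reverse-transcriptase control will reveal this. The comparison between viruses is robust, however, because even a baseline made entirely of DNA would only change it from 64/8 to 63/7, or from eightfold to ninefold.

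The figures to report at 48 h are about 64-fold induction of interferon-beta mRNA for influenza A and 8-fold for influenza D, relative to time-matched uninfected cells and normalised to beta-actin. A is therefore about eightfold higher than D. The corresponding log2 changes are 6 and 3, with a difference of 3. These should be calculated within each pig and presented as geometric means with intervals from the three pigs, with both doses stated.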